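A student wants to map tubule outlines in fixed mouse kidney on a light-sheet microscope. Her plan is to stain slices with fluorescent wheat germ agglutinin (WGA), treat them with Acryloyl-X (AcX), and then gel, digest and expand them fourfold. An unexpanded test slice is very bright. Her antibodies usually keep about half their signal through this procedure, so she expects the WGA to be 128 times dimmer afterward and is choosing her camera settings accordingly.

**1. Is her forecast sound?**

No. Volume-averaged brightness scales as R/E³, where R is the fraction retained and E is the linear expansion. She borrowed R from antibodies, but AcX anchors through amines and WGA has few lysines. Much of it apparently washes away, whatever its starting brightness and whichever microscope she uses.

**2. How should she label the slices?**

She should stain with biotinylated WGA, wash, and bind acrylamide-modified streptavidin before gelation, avoiding free biotin. The streptavidin copolymerizes, so the pattern survives even if the lectin leaves. After AcX, gelation, digestion and protease removal, she adds a biotin-coupled fluorophore, washes and expands.

**3. What must she check before choosing settings?**

The evidence for loss is qualitative and results differ among labs, so she should expand a pilot alongside a directly labeled slice. Dividing that slice's integrated, background-subtracted signal after expansion by its signal beforehand, for the same anatomical volume and settings, gives R. A slice without WGA reveals endogenous biotin, which is abundant in kidney. Exposures should come from the expanded pilot.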